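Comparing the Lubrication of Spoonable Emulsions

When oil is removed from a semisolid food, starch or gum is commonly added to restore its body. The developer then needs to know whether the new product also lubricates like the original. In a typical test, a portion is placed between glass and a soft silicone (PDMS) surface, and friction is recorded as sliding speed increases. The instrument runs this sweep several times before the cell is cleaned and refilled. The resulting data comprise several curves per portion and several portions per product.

A hasty analysis can make the reduced-fat product look like a better match than it is. The analyst discards the first sweep as running-in and averages the remainder, treating them as replicates. Yet shear and warmth alter the portion throughout the test, and friction can fall further in thickened reduced-fat products than in full-fat ones. A clear initial difference may nearly disappear by the second sweep. Averaging every sweep also understates it.

The governing rule is therefore to retain the first sweep and to average only sweeps of the same number from fresh portions.

First, standardize the treatment. A suitable program is three rising logarithmic sweeps at 37 °C and 1 N, each preceded by a five-minute rest. Conclusions about a recipe require independently made batches.

Second, for sweep k at speed v, calculate mean μ_k(v) = Σ_j μ_jk(v)/N, where j runs over the N portions. Calculate the standard deviation from the same values.

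Third, give each sweep its own graph of friction against log speed, showing all products. The first graph describes nearly intact food, and the others describe increasingly worked material.

Fourth, compare products within each graph. Differences may be greatest at the low-speed boundary peak, small near the friction minimum, and related to viscosity at high speed. Identify these regions from the measured curves.

Fifth, express each portion's change as (μ₁ − μ₃)/μ₁ at the peak, and compare this fraction between products.

Finally, examine the surfaces' contribution by using one set of PDMS pins per batch, cleaned between portions. High friction that returns with every refill excludes permanent wear as the explanation. Drops that depend on the product further suggest sample change, although running-in may contribute. A drop seen only with new pins suggests conditioning.

The first sweep may be omitted when conditioning alone accounts for it. Pooling requires agreement within replicate scatter for every product. No sweep has been established as the best model of the mouth.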